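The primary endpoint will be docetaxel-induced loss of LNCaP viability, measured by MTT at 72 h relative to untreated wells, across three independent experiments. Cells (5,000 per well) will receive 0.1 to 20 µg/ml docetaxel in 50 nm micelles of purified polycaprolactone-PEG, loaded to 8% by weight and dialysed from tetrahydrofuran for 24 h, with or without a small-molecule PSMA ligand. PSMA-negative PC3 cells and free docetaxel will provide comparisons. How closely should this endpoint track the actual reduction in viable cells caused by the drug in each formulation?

I'll follow the material from micelle to absorbance. Dialysis for 24 hours should remove nearly all the tetrahydrofuran, and dilution into medium reduces any remainder further. Some drug can leave too, so I would dose by the final measured content. At 8% loading, the top dose brings about 230 µg/ml of polymer into the well.

Could that carrier, or its ligand, kill cells and inflate the apparent drug effect? It would need to cause substantial loss on its own. Purified polycaprolactone-PEG is generally well tolerated at this concentration and degrades little in three days, while small PSMA ligands are not ordinarily cytotoxic. Even my lowest docetaxel dose is about 120 nM, well above its usual low-nanomolar active range, with only about 1 µg/ml of polymer present. Empty micelles could confirm this, but I expect the drug to dominate.

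Next, living cells reduce MTT to formazan, which I dissolve and read. Neither drug nor polymer should appreciably reduce the dye or absorb near 570 nm. Arrested, enlarged cells can make extra formazan, and loosely attached LNCaP cells can be lost during aspiration. With gentle handling, these should modestly shift the percentages in all formulations without obscuring a large effect.

I therefore expect MTT to track the drug-induced reduction in viable cells reasonably closely for free docetaxel and both micelles. That reduction includes growth arrest as well as death, and similar values across formulations could simply mean that these doses are near the response plateau.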